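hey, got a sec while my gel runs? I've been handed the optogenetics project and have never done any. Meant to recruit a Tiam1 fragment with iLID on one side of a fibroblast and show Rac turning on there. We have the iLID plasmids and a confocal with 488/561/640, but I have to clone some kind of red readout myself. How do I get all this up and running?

Sure! I'd clone mCherry or mScarlet-I onto the PAK1 GTPase-binding domain as a Rac/Cdc42 readout and get recruitment working while that's underway.

1. Check your plasmids. You need membrane-anchored iLID and Tiam1 DH-PH fused to SspB, usually the micro variant. If Tiam1 is tagged red, swap that for HaloTag with a far-red dye, leaving 561 for the readout and 488 for activation.

2. Transfect at roughly 2:1:1 anchor to Tiam1 to reporter, and plate on fibronectin-coated glass. Image the next day after a few hours in low serum, choosing cells with dim reporter.

3. Find cells using 561 or 640, since white light and imaging GFP or Venus can activate iLID.

4. Record two minutes of baseline, then scan a 5 micrometer edge region with 488 every 5 to 10 seconds, starting below 1% power. Expect recruitment in seconds, protrusion in minutes, and release within a minute or two of darkness. If recruitment spreads everywhere, lower the power first, then try a slower-diffusing transmembrane anchor.

5. Compare reporter enrichment on the lit and unlit sides. Run SspB without Tiam1 as a light control, and free red protein instead of the reporter, because ruffles alone look brighter.

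The PAK domain prefers Cdc42, so confirm with Rac1 knockdown before calling the signal Rac. It also gives modest signals. If cells protrude without visible enrichment, try one copy on each side of the red protein, and check that it's still cytosolic before activation. Back-to-back copies of the related WASp domain can sit on the membrane at rest, though PAK may differ.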